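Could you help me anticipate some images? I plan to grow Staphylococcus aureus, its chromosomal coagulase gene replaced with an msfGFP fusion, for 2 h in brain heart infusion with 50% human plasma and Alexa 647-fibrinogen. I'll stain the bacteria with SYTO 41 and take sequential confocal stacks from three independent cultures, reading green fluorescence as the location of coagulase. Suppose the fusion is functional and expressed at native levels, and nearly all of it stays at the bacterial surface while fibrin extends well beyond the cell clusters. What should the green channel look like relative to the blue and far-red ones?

I picture a cell arriving in warm, rich medium with plasma. It resumes growth and, over two hours, divides perhaps two to four times. Coagulase is made mainly in this early, low-density phase, so I should be catching the cell in the right state. Each fusion molecule passes unfolded through Sec, folds outside the membrane and, on your premise, stays at the surface, where it activates prothrombin.

My first question is whether that molecule has become fluorescent by the time I look. msfGFP folds robustly outside the cytoplasm, but its chromophore needs oxygen and roughly ten minutes to a few tens of minutes to mature. To go dark, most of the protein would have to be newly made or starved of oxygen. These clusters are young and small, and staining and mounting allow further maturation, so I expect only some under-representation of the newest protein.

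Then I wonder whether the cell changes while it waits for imaging. It may keep growing and making fibrin, but a short wait shouldn't strip off its coagulase. SYTO 41 enters and labels its nucleic acids, and I wouldn't want that interior signal mistaken for GFP. However, this dye is barely excited at 488 nm, so sequential acquisition should keep its contribution small.

I therefore expect thin, possibly patchy green rings or shells around the blue cell interiors, outlining the cells and clusters. Because the cells are only about a micrometre wide and lateral resolution is roughly a quarter of that, some rings will blur into the blue, especially in projections, so single midplane sections will show them best. Green should overlap far-red where fibrin hugs the bacteria, while the fibres extending beyond the clusters should be far-red with little or no green above the plasma background.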